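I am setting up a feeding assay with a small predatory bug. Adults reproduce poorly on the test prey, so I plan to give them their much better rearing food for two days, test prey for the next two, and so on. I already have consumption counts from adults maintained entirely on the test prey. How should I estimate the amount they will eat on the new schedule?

Your counts come from animals living on a food that barely supports reproduction, so they measure the appetite of undernourished predators. Your new animals will enter each gap well fed and can probably get through it with little hunting.

Call the existing two-day count B, and expect about 0.3 × B per test-prey period. As prey are available half the time, total intake should be near 0.3 × 0.5, or 15% of exclusive feeding. Exposure to anything in the prey probably falls similarly.

Treat 0.3 as provisional, since it has not been established across species. Longer gaps or smaller reserves should raise it. Measure it over several cycles by dividing consumption per test-prey period by that of a concurrent prey-only group. Give both groups equal, surplus numbers, count survivors at each transfer, note predator deaths, and correct with predator-free dishes. Start half the alternating animals on each food.

Also run rearing food alone, no prey, and rearing food alternating with nothing. If that last group matches your alternating group's performance, the test prey contributes little nutrition.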